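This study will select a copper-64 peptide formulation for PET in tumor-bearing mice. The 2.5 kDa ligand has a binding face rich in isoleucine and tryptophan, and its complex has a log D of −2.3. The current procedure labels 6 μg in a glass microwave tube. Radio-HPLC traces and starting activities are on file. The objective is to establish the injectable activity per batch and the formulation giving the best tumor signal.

The primary endpoint will be recovery, defined as decay-corrected withdrawn activity divided by starting activity. Chromatograms omit wall-bound product, and hydrophobic faces can adsorb despite a negative log D. We will therefore assume under 20% recovery from untreated tubes until it is measured. Generic binding capacities will not be used, since they can underestimate losses at least twofold.

We will label 6, 15 and 30 μg in silanized tubes, with an untreated comparator, at the intended volume and heating. Both liquid and emptied tube will be assayed in replicate, because the expected loss and the remedy's benefit are poorly established. High recovery from untreated tubes will justify retaining them.

Molar activity in GBq/μmol will be calculated as MBq × molecular weight / (1000 × μg). Tumor uptake will be plotted against this and injected peptide mass, allowing for an intermediate peak, since modest carrier can improve uptake.

We will choose a reproducibly recovered formulation near that peak and confirm it at full scale. Injectable activity will be reported as starting activity × recovery × purity × decay factor.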